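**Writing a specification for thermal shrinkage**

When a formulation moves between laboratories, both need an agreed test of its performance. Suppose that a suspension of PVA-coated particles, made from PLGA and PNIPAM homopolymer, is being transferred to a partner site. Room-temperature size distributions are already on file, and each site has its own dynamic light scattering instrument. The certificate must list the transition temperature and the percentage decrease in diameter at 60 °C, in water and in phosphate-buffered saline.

The specification must fix the heating rate. Without crosslinks, PNIPAM particles reach a hot size set by their speed through the transition, and that size persists in water. Two sites can therefore obtain stable but conflicting values, and a leisurely stepped scan may show almost no decrease.

Prescribe two runs at a fixed concentration. For shrinkage, collect five readings at 25 °C, heat uninterrupted to 60 °C at an agreed rate of at least 10 °C/min, settle for about 30 seconds, and collect another five. Verify recovery on cooling over three to five cycles. The decrease is 100 × (1 − hot diameter/cold diameter). For the transition temperature alone, step by single degrees from 30 to 36 °C, then to 38, 40 and 60 °C.

Buffered samples need a prompt, fixed reading time and a water control, because hot PNIPAM can clump for hours in salt. How PVA-coated blends behave there is uncertain, so check for drift and failed recovery. Each certificate should record the achieved rate, weighting, medium and time since heating.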